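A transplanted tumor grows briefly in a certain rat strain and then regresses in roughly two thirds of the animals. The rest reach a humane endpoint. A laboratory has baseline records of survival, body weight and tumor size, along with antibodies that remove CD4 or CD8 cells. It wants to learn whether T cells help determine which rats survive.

Start with how each survival probability arises. Let it be S₀ in intact rats. Losing CD4 cells changes it by a, losing CD8 cells changes it by b, and losing both adds an interaction, I:

S₄ = S₀ + a

S₈ = S₀ + b

S₄₈ = S₀ + a + b + I

Comparing only doubly depleted rats with controls therefore measures a + b + I. That sum can be zero even when a and b are strongly negative, for example if each subset causes harm once the other stops restraining it. Rats missing both would then outlive rats missing either.

Four unknowns require four concurrent groups: isotype, each antibody alone, and the pair. Solving gives:

I = S₄₈ − S₄ − S₈ + S₀

A surviving fraction among n independent rats has variance S(1−S)/n. Variances add across groups, so SE(I) ≈ √[Σ S(1−S)/n].

Three comparisons with control call for log-rank tests at 0.05/3. Compare the pair with each single antibody as well, again with correction. Group size must resolve a and b: for 80% power, allow about 25 rats each for a decline to 20% survival, and 70–80 for a decline to 40%.

The equations assume selective, lasting removal. Maintain dosing, and count both subsets in tumors from a few spare rats. The equations also treat all survivors alike, so record daily weight and final tumor burden, the counterpart of late viral load in an infection. That final measurement describes survivors only.

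Pursue any change in survival, recovery or clearance, stopping only when all three confidence intervals rule out worthwhile effects. Replicate any reversal, and examine tissue injury, tumor burden, IgG and interferon gamma before explaining it.

The algebra shows only that reversal is possible. Evidence comes from one viral model in immunodeficient mice, and other models disagree, so let your four groups establish what happens in rats.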